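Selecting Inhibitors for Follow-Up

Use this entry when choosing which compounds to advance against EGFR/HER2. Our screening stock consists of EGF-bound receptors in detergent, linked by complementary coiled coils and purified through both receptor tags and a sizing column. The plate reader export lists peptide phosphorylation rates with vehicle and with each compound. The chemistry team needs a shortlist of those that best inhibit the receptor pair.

Ranking by percent inhibition is customary, but it can reward compounds that block EGFR homodimers. These may constitute around half the stock despite its purification.

1. Measure the stock's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry, because a single peak can hide both dimers. If no other species are present, the heterodimer fraction is f = 2/(R + 1).

2. Assay EGFR homodimers with vehicle and every compound under matched conditions, because their contribution changes with each inhibitor.

3. Calculate k_hetero = [k_obs − (1 − f) × k_homo]/f for each condition, using rates per dimer. Rank by corrected inhibition relative to corrected vehicle, propagating uncertainty in f so that noise does not decide the shortlist.

4. Retest leading compounds with EGFR's dimerization arm (precursor residues 266–281) replaced by a flexible linker, because the calculation assumes independent activities and is untested here. This replacement disrupts homodimers while preserving HER2 binding and phosphorylation. Remeasure composition, since the variant is unvalidated for purified assays.

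5. Confirm hits in cells, where the receptors are untethered and meet only transiently.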